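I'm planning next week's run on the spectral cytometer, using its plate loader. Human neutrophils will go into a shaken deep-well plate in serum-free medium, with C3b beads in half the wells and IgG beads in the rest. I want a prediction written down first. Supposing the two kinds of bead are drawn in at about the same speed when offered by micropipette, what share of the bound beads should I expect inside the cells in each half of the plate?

Equal speeds wouldn't justify predicting equal shares, since speed only describes engulfment once it starts. In suspension, neutrophils internalize most bound IgG beads and leave proportionally more C3b beads outside. That's my prediction, though my bead preparation could behave differently.

To see it, I need matched opsonin densities and an Atto647-oligonucleotide label that a complementary quencher can darken on external beads. Counting positive cells won't work, because one ingested bead suffices. I'll split each chilled well, quench half, and compare quenched over unquenched background-subtracted mean fluorescence within each donor.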